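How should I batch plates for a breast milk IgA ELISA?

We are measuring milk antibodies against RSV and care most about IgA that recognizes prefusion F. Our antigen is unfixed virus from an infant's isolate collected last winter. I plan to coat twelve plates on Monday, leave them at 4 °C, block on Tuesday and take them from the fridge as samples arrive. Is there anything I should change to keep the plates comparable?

Best answer: Coat each plate on the day you need it, and keep it out of the fridge, including after blocking.

Many patient isolates of RSV tolerate 4 °C worse than 20 °C. If yours is sensitive, a day in the cold can remove much of the prefusion signal without changing total F. Your plates would pass an ordinary coating check while probably underreporting prefusion-specific IgA.

Start with virus in PBS for one to two hours at a controlled 20 °C, then block and add milk straight away. Storing the batch on the bench is no solution, because prefusion F fades there too.

Before spending your samples, check the isolate this way.

1. Set up wells at 4 °C and 20 °C for reading at baseline, 12 hours, 24 hours and the full time you hope to use. Count any chilled purification as cold exposure. Passing at 12 hours cannot justify storage until Friday.
2. For each condition, probe at least three wells with prefusion-specific AM22 and three with palivizumab, which sees both forms of F.
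3. Subtract background and call the respective means P and T. Calculate P/(P + T), then divide by the baseline value. This gives relative retention, not the actual percentage of prefusion molecules.
4. Pick the condition with the highest retention and a workable T. If you must coat overnight, use a sealed plate at 20 °C for as few hours as practical, unless your check supports refrigeration. If neither stays near baseline, stick to same-day coating.
5. Run both monoclonals on every milk plate so that you can see drift.

Should you also need infectious virus, titrate it separately, because prefusion signal can outlast infectivity. The conformational evidence is thin and comes from virus in suspension, so treat my buffer and timing as suggestions until your own wells confirm them.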